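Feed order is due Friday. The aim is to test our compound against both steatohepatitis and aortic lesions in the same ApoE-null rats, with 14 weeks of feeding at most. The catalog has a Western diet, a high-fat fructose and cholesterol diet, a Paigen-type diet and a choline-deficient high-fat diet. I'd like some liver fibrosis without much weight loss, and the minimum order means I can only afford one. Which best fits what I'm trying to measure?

Order the high-fat fructose and cholesterol diet. It has the best chance of producing steatohepatitis with some fibrosis while maintaining weight and driving hypercholesterolemia. Look for roughly 30 to 40% of calories from fat, 20% fructose and 1% cholesterol by weight, with normal choline and no cholate. I would favor the lower fat level in these knockouts.

The others fit less well:

1. The Western diet is the runner-up and is gentler, but at about 0.2% cholesterol it is unlikely to give much fibrosis in 14 weeks.
2. The Paigen-type diet, at 21% fat by weight (40% of calories), 1.25% cholesterol and 0.5% cholic acid, can kill ApoE-null rats within two weeks, apparently through pulmonary edema. Its cholate also confounds the liver readout.
3. The choline-deficient diet suits a liver-only study, but it impairs VLDL export, working against your aortic endpoint, and low-methionine versions can compromise weight.

Expect mild fibrosis and early fatty streaks at best, because these rats develop plaque slowly. Make the liver your primary endpoint, using Sirius red area and histological scoring, and section the aortic root for Oil Red O and CD68, since en face staining may show little.

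Tolerance may differ between colonies, and neither omitting cholate nor gradual introduction guarantees safety, so pilot your diet in a few knockouts for four weeks. Check breathing twice daily and lipids at baseline, day five and weekly, stopping for labored breathing or lipids that keep climbing steeply. Check ALT at weeks two and six. Before Friday, confirm the full formula and allow about 3 kg per rat from one lot.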